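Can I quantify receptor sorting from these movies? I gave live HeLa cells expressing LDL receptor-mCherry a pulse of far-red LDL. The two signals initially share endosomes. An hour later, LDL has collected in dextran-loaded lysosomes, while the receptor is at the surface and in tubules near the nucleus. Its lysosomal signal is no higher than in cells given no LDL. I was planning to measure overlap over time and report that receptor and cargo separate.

Yes, go ahead with that analysis. A missing receptor signal can mislead when the tag is EGFP, which loses over nine-tenths of its fluorescence at lysosomal pH while the ligand's dye keeps shining. Your tag is mCherry, which tolerates acid, so substantial delivery should show up as a rising red signal. Your live movies suit the question.

Outline lysosomes using the dextran channel, subtract local background, and measure the fraction of each cell's receptor and LDL signals inside those outlines at every time point. Measure receptor-LDL overlap in the same frames. Keep acquisition settings constant, check bleed-through with single-label samples, and process the cells without LDL identically. Summarize by independent experiment, since vesicles within a cell are not independent replicates.

If overlap falls as LDL accumulates in lysosomes and lysosomal mCherry stays at baseline, report that the two are sorted apart, with no detectable ligand-driven delivery of receptor to lysosomes during that hour. The tubules and surface signal are consistent with recycling.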